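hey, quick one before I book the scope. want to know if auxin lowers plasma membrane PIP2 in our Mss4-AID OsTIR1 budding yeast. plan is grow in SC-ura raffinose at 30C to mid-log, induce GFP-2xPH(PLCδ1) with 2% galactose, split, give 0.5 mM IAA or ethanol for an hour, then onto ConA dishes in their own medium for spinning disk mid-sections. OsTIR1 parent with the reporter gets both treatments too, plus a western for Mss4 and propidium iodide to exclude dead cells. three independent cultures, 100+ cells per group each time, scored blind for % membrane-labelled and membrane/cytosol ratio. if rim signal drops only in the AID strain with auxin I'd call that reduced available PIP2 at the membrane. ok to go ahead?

My first thought is about what IAA does besides triggering the degron. It is a weak acid, so in acidic SC medium it enters cells readily, and at 0.5 mM it can dampen TORC1 signalling and perhaps shift cytosolic pH. Either could alter lipid metabolism or GFP brightness. However, your OsTIR1 parent gets the same dose, so those effects should show up there too, and uniform dimming largely cancels in a membrane/cytosol ratio. The same comparison covers IAA photoproducts formed under blue light, while ethanol has its own arm.

Then I consider the sugars and the reporter. Carbon starvation can lower membrane PIP2, but adding galactose to raffinose cultures removes no fuel, and you split after induction, so paired samples start with similar reporter levels. The tandem PH domain does bind and shelter PIP2, which could slow its loss. That would mainly blunt a real drop, and an hour is long relative to this lipid's normal turnover. Your wording of available PIP2 also matches what the probe senses. The degron tag might weaken Mss4 without auxin, but the ethanol-treated AID cells reveal that baseline, and the western checks that depletion actually happened.

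Mounting is the other place I would look for trouble. Moving cells into water or buffer could remove auxin and cause osmotic or starvation responses that redistribute PIP2, but keeping them in their own medium avoids this. ConA binds wall mannans and might cause mild wall stress, yet every group meets the same surface, and it is unlikely to strip the rim by itself. Prolonged Mss4 loss eventually kills cells, which could erase the signal nonspecifically, but your treatment is short and propidium iodide excludes cells that have become permeable.

None of these risks looks likely to produce a drop confined to the auxin-treated AID strain. I am fairly confident that this pattern would mean reduced available PIP2 at the plasma membrane, so I would book the scope and go ahead as planned.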